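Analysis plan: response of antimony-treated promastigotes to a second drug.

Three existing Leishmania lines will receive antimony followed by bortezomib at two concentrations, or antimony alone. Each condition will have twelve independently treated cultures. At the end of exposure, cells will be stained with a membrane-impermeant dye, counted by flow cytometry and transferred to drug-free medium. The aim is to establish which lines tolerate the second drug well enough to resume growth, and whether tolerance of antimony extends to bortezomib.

The primary outcome will be regrowth of each culture by day 21 after washout. Cultures will be inspected weekly for motile, multiplying cells, and positives will be confirmed by passage. For each line and concentration, we will report the fraction regrown with a 95% Clopper–Pearson interval.

Staining will be a secondary outcome, because arrested cells can exclude dye after losing the ability to divide, while competent cells near the detection limit can restore a culture. Ranking by stain could therefore invert the ranking by recovery. Viable cells will be reported per millilitre, since normalising to each line's control conceals differences in baseline survival.

Cross-tolerance will be claimed only where regrowth supports it. If a line's antimony-only controls fail to regrow, its failures will not be attributed to bortezomib. Negative cultures will be recorded as showing no regrowth by day 21 and kept until day 42, with late recoveries listed separately.

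Conclusions will apply to these promastigote lines and this schedule, and will not be extended to other drugs or intracellular amastigotes.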